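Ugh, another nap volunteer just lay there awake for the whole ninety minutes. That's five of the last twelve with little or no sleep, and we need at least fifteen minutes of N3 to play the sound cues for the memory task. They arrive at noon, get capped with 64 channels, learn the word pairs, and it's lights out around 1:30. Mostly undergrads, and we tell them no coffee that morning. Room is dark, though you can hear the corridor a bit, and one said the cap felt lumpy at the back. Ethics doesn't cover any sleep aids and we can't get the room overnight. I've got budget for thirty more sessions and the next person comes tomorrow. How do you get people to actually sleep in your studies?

My best bet is that they aren't sleepy enough. Ask them to go to bed as usual but get up two hours early, leaving five to six hours of sleep, confirmed by a timestamped text. Check that your ethics covers this, and if so, message tomorrow's volunteer today. Undergrads who rise at ten have barely been awake by 1:30, so move late risers to 2:30 or 3:00.

Next comes trying too hard in a strange place. Tell them that resting with their eyes closed is useful too, hide clocks and phones, and allow a toilet visit and ten quiet minutes after learning. A light lunch beforehand helps.

Then fix the comfort. Use a soft pillow with a rolled towel under the neck to unload the rear electrodes, and offer a blanket and socks. Run white noise at about 40 to 45 dB from the start, which masks the corridor and softens cue onsets.

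To tell these apart, ask the five when they got up and whether they felt alert, tense or uncomfortable. Repeated N1 with arousals suggests noise or the cap.

If the next six aren't better, recruit habitual nappers and allow two hours in bed. Adaptation naps help, but would eat into your thirty sessions. Even with everything right, budget on losing about one in five.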